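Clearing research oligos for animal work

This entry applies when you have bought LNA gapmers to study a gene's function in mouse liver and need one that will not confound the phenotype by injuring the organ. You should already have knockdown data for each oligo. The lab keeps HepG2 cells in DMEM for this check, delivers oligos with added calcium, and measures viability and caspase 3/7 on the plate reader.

Dose the cells in galactose medium, because glucose lets them survive mitochondrial injury and can make harmful gapmers look clean.

1. Supplement glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM CaCl₂. Low-glucose DMEM still feeds glycolysis.
2. Treat for two to five days at concentrations reaching 2–3 µM, since toxicity develops slowly.
3. Compare with untreated cells in identical medium, because galactose alters growth. Flag dose-dependent death or caspase activation.
4. Require healthy untreated wells and separation of known toxic and tolerated oligos, because few gapmers have been tested this way.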